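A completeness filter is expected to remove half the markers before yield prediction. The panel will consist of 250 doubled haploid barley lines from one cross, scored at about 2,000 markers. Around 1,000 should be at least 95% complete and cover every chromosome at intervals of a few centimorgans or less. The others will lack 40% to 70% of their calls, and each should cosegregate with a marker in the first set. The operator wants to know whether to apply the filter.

Apply the filter and build the model from the nearly complete markers.

Discarding sparse markers hurts when it leaves too few to track the genome, as when a heavily incomplete cereal panel shrinks to a couple of hundred markers or fewer. With unordered markers in that situation, the default is to keep those up to about 70% missing and impute by random forest, even when masked calls are poorly recovered.

Here the retained markers already saturate the genome. Doubled haploids from a single cross inherit long parental segments, and each sparse marker follows a segment that a well-called marker already reports. Imputing it would spend hours or days of processor time making a noisier copy of an existing column.

Proceed as follows.

1. Calculate the missing fraction for each marker and retain those with at least 95% of their calls. Carry out the routine removal of monomorphic markers and failed samples.
2. Code the two parental genotypes consistently, for example as −1 and 1.
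3. Replace each remaining gap with the mean of that marker's observed calls, without rounding or consulting yield. Means are enough for prediction up to about 20% missing per marker, and these markers are well inside that limit.
4. Center the columns and fit ridge regression to the yields of the phenotyped lines.
5. Estimate accuracy by the usual cross-validation, correlating predictions with yields in the held-out lines.
6. Refit with all phenotyped lines, predict the candidates and rank them.

The fall in marker count is not a fault, because the discarded half adds almost no information. Record the threshold and continue with the filtered set.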